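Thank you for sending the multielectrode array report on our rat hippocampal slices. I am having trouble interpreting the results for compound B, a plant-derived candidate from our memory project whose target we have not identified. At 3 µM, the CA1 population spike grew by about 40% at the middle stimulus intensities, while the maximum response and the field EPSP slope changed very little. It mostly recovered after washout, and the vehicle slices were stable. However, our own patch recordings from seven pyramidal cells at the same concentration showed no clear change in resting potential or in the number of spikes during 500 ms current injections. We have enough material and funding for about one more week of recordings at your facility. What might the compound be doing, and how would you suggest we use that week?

My best guess is that compound B reduces GABA-A inhibition. A larger population spike with unchanged EPSP slope means the same excitation recruits more cells. Feedforward inhibition normally limits that recruitment but is barely engaged by current injection, which would explain your patch results. Alternatively, it may boost dendritic EPSPs or slightly lower spike threshold, as a sodium channel activator can. That turns near-threshold EPSPs into spikes but may leave firing during long steps unchanged.

I would spend the first three days repeating the input-output curves at 3 µM, with and without 10 µM gabazine already present, aiming for six slices per condition across at least three rats, plus vehicle controls. Cut off CA3 to limit bursting, and compare the first spike at matched EPSP slopes and submaximal intensities, so that a ceiling does not mimic a lost effect. Include paired pulses 10 to 20 ms apart in the slices without gabazine, as a quick second measure of inhibition.

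If gabazine removes the effect, use the last two days to record evoked and miniature IPSCs. Smaller miniatures would point to the receptors, while a reduction in evoked currents alone would suggest interneuron recruitment or release. If the effect persists, patch cells to measure threshold and firing to synaptic stimulation. Set Schaffer collateral shocks to evoke spikes on about half the trials, then keep that intensity fixed and compare spike probability in compound and vehicle.

Beforehand, reanalyse your seven cells for rheobase, spike threshold and first-spike latency, which costs no compound.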